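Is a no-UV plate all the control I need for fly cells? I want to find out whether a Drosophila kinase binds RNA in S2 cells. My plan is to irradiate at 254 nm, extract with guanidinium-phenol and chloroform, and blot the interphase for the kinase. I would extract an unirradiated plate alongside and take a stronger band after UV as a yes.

You also need an RNase-dependent gel shift. In HeLa cells, some protein rises with UV while carrying no detectable RNA. That isn't established for flies, so check for it here.

Emulsify 200 µL of interphase suspension in guanidinium-phenol with about 7% chloroform, then overlay four parts of 3.75 M lithium chloride in 50% isopropanol. Invert slowly and rest one minute, repeating at least four times. Vortex, spin five minutes at 14,000 × g, wash with 95% methanol, deplete DNA and precipitate again.

Incubate equal aliquots with and without RNase Cocktail (2 µL per 15 µg RNA, minimum 0.2 µL) for two hours at 37 °C. Blot beside input and your unirradiated sample. Attached RNA slows a protein, so digestion should strengthen a binder's normal-mass band. Confirm that a known fly binder responds and tubulin doesn't.

Why does free protein follow UV? Crosslinked complexes probably carry it along, though some may lose its RNA during handling. The cause is unsettled, and the advice is the same for both. Call your kinase a binder if RNase clearly strengthens its band only after UV. Otherwise, treat it as unproven and try an independent in-cell assay.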